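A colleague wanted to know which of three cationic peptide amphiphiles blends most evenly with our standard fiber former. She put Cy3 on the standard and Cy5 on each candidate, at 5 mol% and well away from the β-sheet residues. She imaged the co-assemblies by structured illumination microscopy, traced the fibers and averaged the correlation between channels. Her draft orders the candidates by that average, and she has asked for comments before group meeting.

The order needs a dye swap behind it. Exchanging Cy3 and Cy5 can alter both the average correlation and its distribution, even with sparse, remote labels. Each monomer may respond differently to its dye, so consistent labeling need not cancel the error. Sharper images cannot correct it either.

Please make the opposite conjugates, image every blend both ways and plot the per-fiber values separately. If the candidates change places, or the swap moves a mean about as far as the candidates lie apart, withdraw the imaging order. Averaging the two versions is no dependable repair.

Build the conclusion on unlabeled fibers. At constant total concentration, compare each blend's plateau circular dichroism near 220 nm with xθA + (1 − x)θB, the pure signals weighted by mole fraction. Departures beyond replicate error suggest mixing. Then dilute equimolar blends and pure controls 100-fold into D2O, confirm that fibers survive, and track each monomer's deuteration by mass spectrometry. Converging kinetics also suggest mixing. Report a qualitative order where these two tests agree.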